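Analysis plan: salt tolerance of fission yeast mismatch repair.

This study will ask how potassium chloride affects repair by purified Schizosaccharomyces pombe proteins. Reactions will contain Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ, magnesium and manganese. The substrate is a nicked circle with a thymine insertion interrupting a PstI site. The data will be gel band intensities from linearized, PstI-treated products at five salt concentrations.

**Primary outcome.** Percent cleavage will be 100 × fragments / (fragments + full-length linear DNA). At every salt concentration, we will subtract cleavage in an otherwise identical mixture without polymerase. Both measurements will accompany this approximate estimate of synthesis-dependent repair.

**Rationale.** An unrepaired molecule can split when PstI nicks its insertion-free strand and Mlh1-Pms1 has incised the other nearby. Salt effects on incision could thus pass for effects on repair. The background mixture must retain the entire incision machinery, including Msh2-Msh6, or it will look deceptively clean.

**Validation.** We will treat supercoiled heteroduplex with PstI alone and look for nicked circles, then confirm with oligonucleotide heteroduplexes nicked near the insertion. Catalytically inactive Mlh1-Pms1 should abolish incision-derived background.

**Mispair dependence.** We will look for loss of repair with the equivalent of budding yeast Msh2-Msh6(F337A), which is defective in mispair binding. Values without Msh2-Msh6 will not be subtracted, since its absence can increase polymerase δ strand displacement and inflate background. Suppression cannot be assumed in this species, so we will check whether omission gives more displacement than the mutant.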